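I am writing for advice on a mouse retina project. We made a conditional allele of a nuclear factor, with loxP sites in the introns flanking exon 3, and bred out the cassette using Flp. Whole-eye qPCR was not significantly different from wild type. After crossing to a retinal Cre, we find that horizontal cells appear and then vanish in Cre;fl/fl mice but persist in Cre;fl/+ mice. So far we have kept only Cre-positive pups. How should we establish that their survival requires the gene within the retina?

Results like yours arise by two routes. In one, the floxed gene works until Cre removes it from the retina. In the other, the insertions have already disabled it throughout the animal, and your controls are protected by their wild-type copy. Both routes, or a mixture, give affected Cre;fl/fl mice and healthy Cre;fl/+ mice.

Your checks leave the second route open. Flp leaves inserted sites behind, introns can contain elements needed for expression, and qPCR can count RNA that never yields protein. An allele like yours can be almost null, though how frequently is unclear. The pups that distinguish the routes are the Cre-negative homozygotes.

1. Produce them by intercrossing heterozygotes that lack the driver. They should make up a quarter of the offspring. If few reach weaning, genotype before birth.
2. Count horizontal cells at identical ages in these mice, wild types, Cre;fl/+ mice and Cre;fl/fl mice. Give this and the next step priority.
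3. Choose an age when the cells are still present, and process alternate sections for transcript and protein. Make sure a paralog cannot account for the antibody signal. If Cre-negative homozygotes keep the transcript but lack protein, suspect the allele itself. Seeing transcript vanish with Cre shows only that excision occurred.
4. Survey the same homozygotes outside the eye for defects described in germline nulls, which would indicate that the failure is widespread.

When protein and cell numbers are normal without Cre, your result supports a requirement in the recombined lineage, which you should trace with a reporter. When some cells are lost without Cre, state that the background is hypomorphic and ascribe only the excess loss to retinal deletion. When the loss is the same with or without Cre, report a constitutive hypomorph. Horizontal cells would still depend on the gene, but retinal expression would merely suggest where it acts. Settling that would take retina-specific rescue or an allele that functions normally until recombined.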